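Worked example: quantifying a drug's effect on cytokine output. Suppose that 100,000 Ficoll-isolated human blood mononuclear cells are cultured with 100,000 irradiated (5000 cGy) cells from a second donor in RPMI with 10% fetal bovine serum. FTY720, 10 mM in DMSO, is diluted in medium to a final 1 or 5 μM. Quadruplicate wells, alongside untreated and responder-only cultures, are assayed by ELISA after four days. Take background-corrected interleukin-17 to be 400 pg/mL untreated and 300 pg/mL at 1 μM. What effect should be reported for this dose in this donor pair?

The difference is 100 pg/mL out of 400, so I need to ask whether anything besides FTY720 could account for a quarter of the signal. The treated wells also receive DMSO, which can suppress lymphocytes. Going from 10 mM to 1 μM is a 10,000-fold dilution, however, leaving 0.01%. Appreciable suppression generally takes roughly 0.5–1%, or perhaps a few tenths of a percent in sensitive cultures. I am well over tenfold below that, so solvent is an implausible explanation, even without a matched vehicle well.

What else does the drug do? FTY720 is amphiphilic and can kill cells at several micromolar, so I would want viability data when interpreting 5 μM. At 1 μM in 10% serum, much of it is protein-bound and substantial killing is unlikely. Binding to albumin or plastic lowers the free concentration, which simply makes the stated dose a nominal one.

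Then I consider whether the shared materials distort the comparison. Ficoll handling and bovine serum can cause some background activation, and irradiated stimulators can still secrete cytokines for a while despite being unable to divide. These conditions are the same in treated and untreated wells, as are the medium and plates, so they would not create the difference. They just mean that I am measuring the output of the whole mixed culture.

I would report that 1 μM FTY720 reduced background-corrected interleukin-17 by 25%, from 400 to 300 pg/mL, relative to untreated cultures after four days in this donor pair.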